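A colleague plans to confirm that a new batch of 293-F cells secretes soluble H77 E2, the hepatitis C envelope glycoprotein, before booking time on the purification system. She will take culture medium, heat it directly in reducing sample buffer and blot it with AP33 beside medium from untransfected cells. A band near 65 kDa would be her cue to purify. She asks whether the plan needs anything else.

The plan is sound. AP33 gives a misleading blank on reducing blots when soluble H77 E2 has been digested with PNGase F, and in that case a stain or tag blot is needed before declaring the protein absent. Her medium goes straight into sample buffer with no enzyme step, and AP33 detects undigested E2. She should run the blot as written and go on to purification if the band appears in the transfected sample and not in the control.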